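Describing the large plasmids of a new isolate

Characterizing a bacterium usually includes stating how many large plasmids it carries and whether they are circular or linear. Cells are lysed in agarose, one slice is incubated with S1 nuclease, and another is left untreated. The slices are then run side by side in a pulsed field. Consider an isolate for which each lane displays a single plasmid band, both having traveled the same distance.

This pattern arises in several ways. Linear DNA enters the gel unaided, whereas a large circle may stay in the well until S1 linearizes it. When a cell contains both at similar sizes, the opened circle joins the linear band, and two plasmids look like one. A lone linear plasmid gives the same picture, as can a circle that migrates untreated. The band therefore sets a minimum count and does not establish topology. How often masking occurs is not known, so each isolate must be checked.

Begin with equally loaded lanes. Thickening of the band after S1 hints at overlap, although intensity also depends on loading and copy number. Next, sequence the genome and examine all contigs unconnected to the chromosome or known plasmids, giving priority to those encoding replication functions. Deep coverage is no substitute for this examination. Verify proposed circles by amplifying outward from the contig ends and sequencing the junction.

The central step is Southern hybridization of both lanes, including their wells. Each replicon needs its own probe, tested for cross-hybridization, because another plasmid's replication gene may fail to detect it. A retained circle is recognized by signal that passes from well to band upon S1 treatment. A freely migrating plasmid of either shape hybridizes to both bands.

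Determine shape with an enzyme predicted to cut once, remote from any putative termini. A circle becomes one full-length molecule, while a linear plasmid becomes two shorter ones, which need not both bind the probe. As a further check, digesting the chromosome with an enzyme that spares a retained circle should leave the circle's signal in the well.

Finally, reconcile all replicons with the gel, allowing for linear plasmids that assemble short. Only a validated assembly justifies an exact number. Otherwise, report at least one possibly linear plasmid of the measured size, noting that another may co-migrate.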